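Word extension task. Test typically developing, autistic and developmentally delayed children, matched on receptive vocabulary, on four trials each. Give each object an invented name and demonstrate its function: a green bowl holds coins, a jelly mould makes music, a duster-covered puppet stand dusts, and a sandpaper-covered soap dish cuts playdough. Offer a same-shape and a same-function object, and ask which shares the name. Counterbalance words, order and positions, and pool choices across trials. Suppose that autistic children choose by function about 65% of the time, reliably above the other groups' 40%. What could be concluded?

My first thought is that a bowl and a jelly mould may be more recognisable than the two covered objects. A child who already has a word for the bowl might take the new name to refer to what it does, or might fall back on its familiar shape. However, every group sees the same objects and has similar receptive vocabulary, so familiarity should move their scores in much the same way.

For those two items alone to create a pooled gap of 25 percentage points, they would have to separate the groups by about 50 points while the other two showed nothing. That seems far too large for modest differences in acquaintance with household objects, particularly with invented names and newly demonstrated functions. I'd look at the choices for each object, but I'd expect familiarity to affect the overall level more than the gap.

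I would conclude that, on this task, autistic children extend new names by function more often than typical or delayed children of comparable vocabulary, and that delay alone is unlikely to explain it. This is a relative preference, since they still choose shape about 35% of the time, and it does not establish why the preference arises.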